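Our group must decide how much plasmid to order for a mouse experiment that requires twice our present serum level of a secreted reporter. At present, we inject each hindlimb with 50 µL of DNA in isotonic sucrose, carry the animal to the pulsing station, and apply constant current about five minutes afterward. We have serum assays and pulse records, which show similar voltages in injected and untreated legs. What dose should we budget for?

Most people would double the DNA, but that builds inefficient delivery into the budget. Since voltage equals current divided by conductance G, the relative field is approximately G_baseline/G_pulse. Your matching voltages therefore imply no gain from sucrose. Its conductance drop fades by roughly 40% within one minute and completely within five.

Inject at the station with the stimulator armed for twice the baseline voltage, and pulse straight away. Because even a minute's delay can halve expression, your existing dose might suffice. That yield is uncertain, so remeasure serum levels before ordering.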